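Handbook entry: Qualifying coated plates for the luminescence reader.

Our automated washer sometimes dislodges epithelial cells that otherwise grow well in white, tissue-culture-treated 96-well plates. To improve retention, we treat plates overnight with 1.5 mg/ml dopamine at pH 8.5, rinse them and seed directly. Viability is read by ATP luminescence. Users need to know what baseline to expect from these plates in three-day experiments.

The cells sit directly on polydopamine, with no grafted protein, over plastic that already supports growth. Such contact can improve attachment but slow division. ATP tracks cell number, so expect a signal above uncoated wells for roughly 12 hours and below them over 24–72 hours.

1. Seed coated and uncoated wells with at most about 4,000 cells, because crowding hides growth differences.
2. Read separate plates at 6, 24, 48 and 72 hours, because a same-day check captures only the attachment benefit.
3. Run ATP standards in both well types and correct for any difference, because a dark coating can absorb light.
4. Divide coated by uncoated values at each time to locate the crossover.
5. Divide corrected signal by DNA-based counts from parallel wells. An unchanged quotient with a lower total means fewer, normally active cells.
6. Confirm slower division with EdU on the coating itself, since free polydopamine does not reproduce the effect.
7. Record your own baseline for each cell line, because results elsewhere are inconsistent and the slowdown may not appear.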